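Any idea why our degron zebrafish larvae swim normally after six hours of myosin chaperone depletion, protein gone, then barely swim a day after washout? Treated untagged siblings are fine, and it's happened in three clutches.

Most likely, myosin folded before depletion keeps working, and weakness appears only as growth and turnover demand more. Washout may not restore the chaperone in time.

- Keep some larvae on ligand throughout. If both groups weaken together, six hours was probably just too early to see the defect.
- Blot at 0, 6, 24 and 48 hours after washout. If the protein stays low, suspect retained ligand, and use a lower dose, more washes and a fresh dish.
- If it returns, sarcomeres may have been misassembled or damaged meanwhile. Check birefringence and myosin staining, and try a shorter pulse. Tricaine during depletion and early recovery can test whether contraction drives the damage.
- If you haven't already, include vehicle-treated tagged siblings, since the tag alone could cause a late defect.

Follow them for another two days, if your approval allows, to see whether swimming returns.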